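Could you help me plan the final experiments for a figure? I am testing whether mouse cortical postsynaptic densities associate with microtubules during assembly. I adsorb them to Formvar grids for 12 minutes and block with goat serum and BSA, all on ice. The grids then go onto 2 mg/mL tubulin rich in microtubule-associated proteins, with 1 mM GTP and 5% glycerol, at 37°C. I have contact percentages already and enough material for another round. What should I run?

Use that material to repeat the assay with an added block at 37°C. Your present percentages may be too high, because film blocked only on ice can trap microtubules next to densities during the warm incubation.

1. Keep your cold blocks and rinse in cold tubulin buffer. Then block for 15 minutes at 37°C in 10% goat serum, including 1:100 protease inhibitors in both serum steps. This is the essential change, and warm buffer alone is no substitute.
2. Rinse, place on your cold tubulin mixture, and incubate in a humid chamber at 37°C for about five minutes. Fix in 1% glutaraldehyde for five minutes at room temperature, rinse, and negatively stain.
3. Before scoring, compare sample-free grids that are unblocked, cold-blocked, and doubly blocked, since the benefit has not been well quantified. Unblocked grids verify assembly. Increase the warm blocking time until doubly blocked grids carry hardly any microtubules.
4. Judge contacts against equally blocked latex beads of similar size. Image tubulin alone to set a size cutoff for look-alike particles, starting near 200 nm, and inspect densities given GTP alone for damage.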